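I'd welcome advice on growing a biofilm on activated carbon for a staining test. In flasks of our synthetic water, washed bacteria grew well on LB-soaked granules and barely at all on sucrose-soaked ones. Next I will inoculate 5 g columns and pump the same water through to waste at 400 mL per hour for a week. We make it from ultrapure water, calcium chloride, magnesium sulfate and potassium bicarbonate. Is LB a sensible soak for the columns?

Yes, keep LB. Flasks can undersell sucrose when flowing water gradually delivers enough nitrogen and phosphorus for bacteria to use the adsorbed sugar. Your recipe contains neither element, so cumulative supply, calculated as concentration × flow × time ÷ dry carbon mass, is essentially zero however long you pump. The preload must provide both, and LB does. Soak, rinse briefly, pack and inoculate as planned. Some LB may wash out, so check growth against an unsoaked column, using identical sonication and counting cells per dry gram.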